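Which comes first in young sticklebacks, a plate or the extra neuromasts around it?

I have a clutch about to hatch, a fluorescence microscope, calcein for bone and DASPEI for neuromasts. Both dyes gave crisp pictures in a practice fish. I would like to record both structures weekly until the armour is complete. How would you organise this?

Best answer: Use two groups, so that no fish meets DASPEI twice. Calcein can be repeated weekly for about two months, but repeating DASPEI reportedly makes it miss neuromasts. New ones would then seem to arrive late, distorting the very order you want. Your practice fish only shows that a first staining works.

Keep a small group in individual containers for plate histories. Each week, give them 0.2% calcein for 10 minutes, wash twice and photograph them lightly anaesthetised.

From the larger group, draw a few unused fish weekly. Apply calcein, wait a day or two, and apply 0.025% DASPEI for 15 minutes. Rinse them, photograph them and remove them from the experiment. Sort these fish by plate count, then compare plate presence with neuromast position segment by segment. You will be inferring the sequence across animals.

The evidence is thin and experience differs among labs. Test it yourself by comparing some repeatedly stained fish with newly stained siblings at the same stage, right through to the last week.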